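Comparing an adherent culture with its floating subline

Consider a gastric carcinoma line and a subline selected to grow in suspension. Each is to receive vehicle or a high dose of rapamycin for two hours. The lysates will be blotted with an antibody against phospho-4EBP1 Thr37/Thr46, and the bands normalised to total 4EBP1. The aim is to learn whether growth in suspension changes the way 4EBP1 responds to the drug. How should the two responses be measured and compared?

The band arises from antibody binding to 4EBP1 with one phosphate at these sites and to 4EBP1 with two. In MKN45 gastric carcinoma cells, high-dose rapamycin roughly triples the single form and cuts the double form to about a quarter, with little change in total protein. Allow for the same in related cultures. Because a band sums the forms, the changes might cancel, or the band may still fall if the single form contributes little. Neither outcome reveals what each form did. To learn that, separate them by mass.

Grow each culture for six passages in light medium and in heavy medium (Lys+8/Arg+10). Give the light cells vehicle and the heavy cells rapamycin. Lyse in 9 M urea with phosphatase inhibitors, and mix each pair 1:1 by protein. Reduce, alkylate and dilute 1:4. Digest 100–200 µg overnight with 10 µg/mL trypsin, and purify on C18.

Couple the blotting antibody to NHS beads at 7 µg per 100 beads. Capture with three beads per target in 1 M KCl/100 mM Tris, pH 8.0, for 3–12 hours at 4°C, using separate beads for total 4EBP1. Wash with PBS, then 10 mM ammonium bicarbonate, then water. Spray-elute in microwells with 5 mg/mL CHCA in 50% acetonitrile/0.4% TFA, and acquire linear-mode MALDI spectra.

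The two forms lie about 80 Da apart. Divide each heavy signal by that of its own light partner. Since partners are captured and ionised alike, this gives the drug/vehicle ratio for that form. The single form includes both pThr37 and pThr46, which have the same mass.

Blot unmixed lysates for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and the total proteins as well. Falling phosphorylation shows that rapamycin acted, whereas no fall anywhere calls for checking drug activity and dosing. Score each culture's response from this panel, and compare their Thr37/Thr46 responses using the single-form and double-form ratios separately.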